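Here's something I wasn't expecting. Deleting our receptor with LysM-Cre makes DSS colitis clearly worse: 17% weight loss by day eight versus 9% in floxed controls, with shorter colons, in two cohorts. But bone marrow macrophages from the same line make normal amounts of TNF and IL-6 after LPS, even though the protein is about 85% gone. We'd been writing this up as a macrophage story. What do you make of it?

The colitis phenotype looks real, but you haven't yet shown that macrophages cause it. Normal LPS responses don't exclude them either. I'd consider these explanations, in order:

1. The culture assay misses the relevant macrophage function. Marrow-derived cells differ from colonic macrophages, and worse DSS often reflects failed repair or regulation. Test IL-10 responsiveness, efferocytosis and IL-1β release, adding your receptor's ligand, which may be absent in culture.
2. Neutrophils are responsible. LysM-Cre deletes efficiently in them, and this becomes my first choice if they express the receptor strongly.
3. The groups differ in microbiota or through Cre itself, which disrupts Lyz2. Cohoused littermates largely address the first, and Cre-only controls address the second.

The quickest way forward is one DSS cohort sampled at baseline and around day four, before the weights diverge. Measure receptor loss and cell numbers in colonic neutrophils, monocytes and macrophages, and sort them for expression analysis. Early differences are more likely to be causal than anything at day eight.

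Start the crosses now if you can, using Mrp8-Cre for neutrophils and Cx3cr1-CreER for macrophages. The latter needs repeated tamoxifen because gut macrophages are continually replaced. Anti-Ly6G depletion is faster, but can itself alter DSS severity.

Until then, I'd describe the receptor as protective in myeloid cells and keep the LPS result in the paper.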